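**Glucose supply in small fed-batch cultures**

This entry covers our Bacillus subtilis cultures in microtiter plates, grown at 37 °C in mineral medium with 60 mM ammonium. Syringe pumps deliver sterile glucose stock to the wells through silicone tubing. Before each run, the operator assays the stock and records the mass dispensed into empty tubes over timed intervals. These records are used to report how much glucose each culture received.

1. Use the ordinary pump calibration. Ammonium roughly halves measurable delivery in standard plates that release glucose from crystals embedded in silicone, so those need calibrating in the actual medium. Here a pump meters dissolved glucose, and the ammonium in the well has no bearing on its delivery.

2. Divide each dispensed mass by the stock's density and the collection time to obtain the flow Q in mL/h. Concentrated glucose is denser than water, so assuming 1 g/mL would overstate the flow.

3. Multiply Q by the assayed concentration c in mg/mL to obtain the feed rate. Do this for every channel, because channels can differ.

4. Report the total as m = Q × c × t, where t is the feeding time in hours, plus any glucose present at inoculation. Add no ammonium factor or burst intercept, since both describe a release matrix.

5. After the batch phase, look for almost no residual glucose and a low, level oxygen transfer rate. These confirm that the cells consume glucose as fast as it arrives.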